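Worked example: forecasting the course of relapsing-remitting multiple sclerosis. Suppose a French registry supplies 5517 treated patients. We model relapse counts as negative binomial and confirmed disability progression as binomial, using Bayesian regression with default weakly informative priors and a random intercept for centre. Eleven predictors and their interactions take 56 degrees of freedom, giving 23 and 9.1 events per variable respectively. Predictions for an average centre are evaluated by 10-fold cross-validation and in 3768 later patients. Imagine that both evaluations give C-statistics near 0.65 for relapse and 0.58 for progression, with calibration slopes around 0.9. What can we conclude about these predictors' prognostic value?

Let's start with what the numbers mean. Given two patients with different outcomes, we rank them correctly about 65% of the time for relapse and 58% for progression, against 50% by chance.

Could our priors have shrunk away a stronger signal? They would have to substantially reorder patients, because uniform shrinkage leaves the C-statistic unchanged. With roughly 1,300 relapse events and 500 progression events, weak priors should have little influence beyond sparse interactions. Excessive shrinkage would also push calibration slopes above one, whereas we see 0.9. Predicting for an average centre omits centre differences, but that is appropriate when we want the value of patient characteristics.

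Could we instead be overfitting, with only 9.1 events per variable for progression? Our slopes suggest a little, but both evaluations use held-out patients, and performance holds in the later cohort. That leaves little reason to suspect a strong hidden signal.

We can conclude that these predictors, as modelled, carry modest prognostic information for relapse and little for progression in treated patients like these. They support broad relapse risk grouping but distinguish individual courses poorly. Substantial improvement is more likely to require new information than different priors.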